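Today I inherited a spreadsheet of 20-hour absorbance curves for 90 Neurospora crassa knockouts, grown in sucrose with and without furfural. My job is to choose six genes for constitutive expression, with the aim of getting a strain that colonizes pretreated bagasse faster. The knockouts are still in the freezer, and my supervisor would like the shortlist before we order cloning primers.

Most people would sort the curves and clone the genes behind the six worst. But I could lose my best candidate that way, since a knockout can look normal in wells and still be furfural-sensitive on agar. Colonizing bagasse takes sustained hyphal growth, which these readings may barely reflect.

So I will revive all 90 and run both formats, with zero, moderate and strong doses calibrated on wild type. I need equal inocula, three independent replicates and several days of colony radii, fitting rates after any stall ends. My agar score will be the knockout's treated/untreated rate ratio over wild type's, with values below one suggesting sensitivity. Lag and liquid inhibition get their own columns.

Any repeatable defect outside wild-type scatter keeps a gene eligible. I will count those strains' germination at four and six hours, complement where the defect showed, and recheck on bagasse before choosing six.

There is too little evidence to predict how many candidates the spreadsheet hides, so I will compare the lists. Whether constitutive expression helps also needs testing for each gene.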